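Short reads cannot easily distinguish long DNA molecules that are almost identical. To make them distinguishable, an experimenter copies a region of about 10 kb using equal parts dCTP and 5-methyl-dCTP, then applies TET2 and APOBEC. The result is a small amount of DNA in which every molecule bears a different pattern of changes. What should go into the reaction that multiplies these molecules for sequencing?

Each cytosine position is protected with probability near one half; otherwise it becomes uracil. Protected positions template G, and uracils template A. Opposite G, either C or methylcytosine carries identical information, so methylating later copies cannot alter the pattern.

The choice therefore rests on yield. Ordinary nucleotides can leave these long templates unamplified, whereas including 5-methyl-dCTP again can rescue them. Divide the usual 200 µM dCTP into 100 µM dCTP and 100 µM 5-methyl-dCTP, using a compatible uracil-reading polymerase. The rescue is unexplained and sparsely documented, so verify it against an unsupplemented reaction.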